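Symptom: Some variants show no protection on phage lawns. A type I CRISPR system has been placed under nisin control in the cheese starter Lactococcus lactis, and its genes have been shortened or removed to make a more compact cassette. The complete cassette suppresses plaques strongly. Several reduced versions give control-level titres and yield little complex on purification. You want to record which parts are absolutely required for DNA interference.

Possible cause: Interference may be weakened but present. The repeated infections that form a plaque can hide partial defence, however well the complete cassette performs. Poor purification does not prove inactivity either.

Action: Measure plasmid transformation.

1. Prepare a compatible empty vector, a version with the protospacer and a functional PAM, and an otherwise identical version with a known escape mutation.
2. Add nisin before making cells competent, so that complexes precede the DNA. Include the complete cassette and a no-spacer strain.
3. Electroporate equal amounts of each plasmid into at least three independent batches, and select for the incoming plasmid.
4. Calculate log10(empty/target colonies per microgram) within each batch, then subtract the no-spacer value. Confirm that escape transforms like empty.

Interpretation: Any reproducible, target-specific reduction shows that the missing part is not absolutely required. Record activity as undetectable only when the confidence interval includes zero and excludes about 0.5, a suggested margin. If the processing nuclease was altered, first supply guides independently of processing. The sensitivity advantage rests on little evidence, mainly from E. coli, so verify it with a known weakened control.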